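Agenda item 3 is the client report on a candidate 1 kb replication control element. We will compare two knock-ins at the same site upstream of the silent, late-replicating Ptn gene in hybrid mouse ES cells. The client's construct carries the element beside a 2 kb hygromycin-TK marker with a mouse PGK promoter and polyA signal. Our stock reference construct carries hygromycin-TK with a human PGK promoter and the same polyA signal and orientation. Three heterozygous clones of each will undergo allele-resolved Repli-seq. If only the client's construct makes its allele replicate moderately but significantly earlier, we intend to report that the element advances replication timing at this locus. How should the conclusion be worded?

Start with what the comparison controls well. Both constructs sit at the same site, so they share a chromosomal neighbourhood. Allele-resolved Repli-seq compares each edited chromosome with its untouched partner in the same cells, which removes most variation from culture and sorting. Three clones of each make a single odd clone an unlikely explanation, and marker orientation and polyA signal are matched.

To credit the element, though, we must also assume that the two markers behave alike. It is easy to accept this because both promoters are called PGK. Yet the mouse and human promoters are different DNA sequences, and they need not recruit the same factors or drive equal transcription in mouse ES cells.

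Now imagine that the element does nothing. Could we still get the expected result? Ptn is silent and late replicating, and an active promoter placed in such a region can advance its timing, through transcription or by opening nearby chromatin. If mouse PGK does this more strongly than human PGK, only the client's allele might shift. All three clones would agree, because all three carry the same promoter, so statistical significance would not separate the explanations.

You might reply that both promoters must work if the clones resist hygromycin. But survival requires only enough expression, and does not show equal activity. Likewise, an unchanged reference allele shows only that the human PGK cassette is insufficient. A moderate advance is plausible for a promoter effect, so this concern survives. The element may be responsible, but we have changed two things together.

Write: "The client's construct moderately advanced replication at Ptn relative to the reference. Because the marker promoters also differ, the advance cannot yet be attributed to the element. That attribution requires comparison with the same mouse PGK construct lacking the element." I am confident this limit is needed, although a promoter effect remains an unproven risk.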